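When two functions rely on one part, altering it changes both, and we tend to credit only the one we had in mind. Take a protein tail that binds 14-3-3 through a phosphoserine. Delete the next residue and binding seems to vanish in cells. Yet affinity falls only moderately, because some of the apparent loss comes from poorer phosphorylation.

Now try a prediction.

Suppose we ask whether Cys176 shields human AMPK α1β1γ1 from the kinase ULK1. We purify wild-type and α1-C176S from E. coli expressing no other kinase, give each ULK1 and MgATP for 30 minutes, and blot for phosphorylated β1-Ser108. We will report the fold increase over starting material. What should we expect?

Like that deletion, our substitution changes phosphorylation as well as the contact we meant to test. Here it lowers the starting signal, so the mutant should show a far larger fold increase, and we would wrongly take that as proof of shielding.

You couldn't deduce the baselines, so remember them. Wild-type arrives about 60% autophosphorylated at Ser108. C176S arrives with none detectable, though it can still be activated. That makes it a convenient ULK1 substrate needing no phosphatase treatment. To compare it with wild-type, however, dephosphorylate both, remove the phosphatase, and verify the empty site. Then measure initial rates, including reactions without ULK1.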